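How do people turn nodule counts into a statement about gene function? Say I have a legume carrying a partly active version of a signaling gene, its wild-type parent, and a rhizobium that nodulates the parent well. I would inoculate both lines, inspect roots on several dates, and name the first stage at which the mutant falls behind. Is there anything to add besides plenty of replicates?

Best answer: Add another rhizobium. Replicates sharpen your estimate for one partnership, but cannot tell you whether a different partner would move the first visible defect.

In Medicago truncatula, it does move. The partly functional mutant nsp2-3 is days behind in starting nodules with Sinorhizobium meliloti 1021. With S. medicae WSM419 that early lag is not visible, although the tubes that admit the bacteria are often malformed and the nodules are short and mostly white at day 18. Meanwhile, wild-type A17 passes the same milestones with either strain. How widely this applies to other weak alleles or legumes remains an open question, so check your own material as follows.

First, pick the pair. For an A17 background, take 1021 and WSM419. For anything else, take your regular strain and another effective one. If you know of no other, your first candidate should be the one giving wild-type plants the most shoot dry weight on low nitrogen.

Next, grow double the usual number of seedlings. When they are five days old, give each genotype each strain separately at an optical density (OD600) of 0.1.

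Four and ten days afterward, put the roots under a microscope. Write down the stage reached and count nodules and primordia, the structures from which nodules grow. Work out the mutant's shortfall relative to wild type for one strain, then for the other.

Keep plants going to at least day 18 whatever you see. Apparently blocked roots may simply be slow, and apparently normal roots may fail later. For a claim about the gene itself, also obtain complementation, cosegregation or a second allele.

Finally, let the two shortfalls determine your wording. When they agree, state the early phenotype and name both strains. When they differ, publish both and say that the phenotype depends on the strain.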